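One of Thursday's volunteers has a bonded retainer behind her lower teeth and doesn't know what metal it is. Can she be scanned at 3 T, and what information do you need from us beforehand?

Very likely, yes. Bonded retainers are routinely scanned at 3 T, and not knowing the alloy rarely prevents it. Most are stainless steel, titanium or gold alloy. Some steel wires are weakly magnetic, but the force on a securely bonded one is small, and heating is minimal. Our MR safety lead still needs to clear her, so please send the following by Tuesday if you can:

1. Send her completed screening form, including any other implants or dental work.
2. Confirm that it is just a bonded wire, with no magnets, springs or brackets. A phone photo helps.
3. Ask whether it is firmly attached at every point. A loose or broken wire should be repaired before she is scanned.
4. Tell us roughly when and where it was fitted. Her orthodontist can often give the material or manufacturer over the phone, but send the rest even if you can't get this.
5. Tell us which sequences you are running and which regions matter.

The more likely problem is image quality. Steel causes signal loss around the mouth, which usually spares the brain with a lower retainer, but can occasionally affect fMRI or diffusion images near the orbitofrontal cortex, temporal poles and brainstem. Allow five extra minutes for a localiser and a short EPI or field map, so we can check before running everything. If you are imaging the mouth, jaw or upper neck, I'd book someone else.

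On Thursday, she should remove any removable retainer, and squeeze the call button if she feels pulling or warmth. She shouldn't have the bonded wire taken off just for a research scan.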